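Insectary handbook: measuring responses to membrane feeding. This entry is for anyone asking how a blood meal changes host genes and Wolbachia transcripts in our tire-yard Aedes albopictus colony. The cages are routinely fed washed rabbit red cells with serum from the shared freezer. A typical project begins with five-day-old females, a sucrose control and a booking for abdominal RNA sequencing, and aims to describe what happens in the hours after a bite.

Always include a meal made with serum known to be unheated. Serum is often heat-inactivated before it reaches us, and that treatment can change hundreds of host genes and abolish an early Wolbachia response. Good engorgement and tight replicates will not reveal the loss.

1. Confirm infection by PCR, because colonies can lose symbionts.
2. Obtain unheated serum or plasma, checking the supplier's certificate. Split each donor's material, heat half at 56°C for 30 minutes, and keep half fresh or promptly frozen. Splitting prevents donor differences from imitating heating effects.
3. Mix each half 1:1 with the same washed red cells. Record any anticoagulant and run a hemolysis assay, because EDTA inhibits complement even without heat.
4. Feed sucrose, heated and unheated meals in one session to avoid day effects. Begin with at least four pools of five abdomens per group, and settle numbers from pilot variance. Collect at six hours and preferably later, since responses may differ in timing.
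5. Request ribosomal RNA depletion, because poly(A) selection misses most bacterial transcripts. Allow for bacterial reads as scarce as about 0.1%. Adjust for depth by calculating (symbiont reads ÷ host-mapped reads) × 1,000,000.
6. Report three contrasts with confidence intervals, since each answers a different question. Unheated versus sucrose best approximates a bite. Unheated versus heated measures heating. Heated versus sucrose describes the processed meal alone.
7. Verify by RT-qPCR using 2^−ΔCt, where ΔCt is groEL Ct minus the Ct of a stable reference such as RP49. Add DNA qPCR, because extra transcripts could mean either more bacteria or more transcription.

If you fed only heated serum, say so in your conclusion and do not generalize to blood. Support for the heating effect is limited, not every microbe is sensitive, and complement is not established as the cause. Use step 6 to measure it here.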